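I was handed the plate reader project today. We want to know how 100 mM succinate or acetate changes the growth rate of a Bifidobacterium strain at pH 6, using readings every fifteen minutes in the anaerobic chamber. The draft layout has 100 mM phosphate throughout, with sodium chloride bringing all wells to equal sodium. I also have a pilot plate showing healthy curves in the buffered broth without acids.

Each curve comes from cells experiencing acid, buffer and salt together. The pilot only tells me that they tolerate buffer alone. With acid present, that same phosphate could intensify inhibition or turn a small benefit into harm, and this layout would never show it.

So I need both acids and acid-free wells at 0, 10, 50 and 100 mM phosphate, all adjusted to pH 6, with blanks and three independent cultures. I'll divide each growth rate by its acid-free counterpart at that phosphate level, then fit rate against acid, buffer and their interaction.

I'm dropping the top-up. Succinate is mostly doubly charged here, so equal sodium won't mean equal ionic strength, and extra salt might worsen inhibition. Separate salt wells can match each acid's ionic strength.

Weakly buffered wells will drift, so I'll measure pH before and after growth and reduce sugar if necessary. I want the lowest phosphate that holds within 0.3 units. If neighboring levels disagree, I'll report each with its pH. I have no direct evidence for this strain, so the plate must settle it.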